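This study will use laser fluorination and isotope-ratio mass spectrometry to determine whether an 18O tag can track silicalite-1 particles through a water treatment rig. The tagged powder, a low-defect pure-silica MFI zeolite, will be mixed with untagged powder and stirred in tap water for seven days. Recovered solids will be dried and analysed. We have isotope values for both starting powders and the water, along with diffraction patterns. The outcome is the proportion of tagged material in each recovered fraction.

The mixing calculation will not use the tagged powder's starting value. Liquid water exchanges oxygen with this framework despite its hydrophobicity, so a weakened tag would be mistaken for fewer tagged particles. Unchanged diffraction will not count as evidence of retention, since bonds re-form after exchange.

1. For planning, we will assume that about a third of the oxygen exchanges. Uncorrected, this would understate tagged material by about a third. The figure is a rough guide inferred from uptake.
2. Small portions of each powder will be treated separately, matching the rig's water, duration, agitation and drying.
3. After thorough dehydration, we will calculate f = (x − x0)/(xw − x0) for the tagged control, using its final and initial 18O fractions and that of the excess water.
4. The tagged proportion will be (xs − xu)/(xt − xu), where xs is the sample value and xt and xu are the treated tagged and untagged control values.
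5. Each sampling time will have its own controls, because exchange begins within hours and can level off.

Calibration powders will be kept dry.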